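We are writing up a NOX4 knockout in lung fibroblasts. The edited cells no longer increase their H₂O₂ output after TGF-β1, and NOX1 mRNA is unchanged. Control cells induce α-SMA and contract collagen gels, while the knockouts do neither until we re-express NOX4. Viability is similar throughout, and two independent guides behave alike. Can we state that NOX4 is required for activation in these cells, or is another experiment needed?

**Best answer:** A hasty reading would wrongly call activation oxidase-independent if it survived the knockout while NOX1, unchanged in expression but accompanied by more p22phox, kept basal H₂O₂ high. A surviving response therefore calls for absolute rates, partner measurements and transient NOX1 silencing. Your cells fail to activate, though, and restoring NOX4 rescues them, so no second oxidase is masking the requirement. Go ahead and state that NOX4 is required here. Results differ across labs and tissues, so check again before extending that claim to another cell type.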